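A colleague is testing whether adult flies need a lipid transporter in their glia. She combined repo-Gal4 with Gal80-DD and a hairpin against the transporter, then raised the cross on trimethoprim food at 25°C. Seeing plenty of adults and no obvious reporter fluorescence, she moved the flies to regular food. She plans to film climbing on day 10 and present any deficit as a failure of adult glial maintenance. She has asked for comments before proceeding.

A deficit on day 10 could be credited to adult maintenance when the glia had never developed properly. Trimethoprim-stabilized Gal80-DD only partly represses the neuronal driver nSyb-Gal4 at 25°C, and she should not assume that it does better with hers. Neither observation excludes this. Impaired flies can emerge in good numbers, and a hairpin can cause defects at expression levels too low to reveal a reporter.

The essential revision is to repeat the cross at 18°C while retaining the drug. Lower temperature probably weakens Gal4 enough for the repressor to cope.

She should vortex 0.29 g of trimethoprim into each liter of molten food at 50°C, giving 1 mM, and use it within a week of covered storage at 4°C. The transporter cross and a control-hairpin cross should stay on this food at 18°C through the pupal stage, which takes roughly three weeks from setup. As adults emerge, they should go onto regular food at 25°C.

Filming must begin on day 1 and continue weekly, with no fewer than five sets of 10–15 males for each genotype. An immediate gap between genotypes points to developmental knockdown. Equal initial performance followed by divergence supports her interpretation.

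She also needs a cellular readout of transporter loss, perhaps glial lipid droplets. She should score it in larvae from 18°C and 25°C, each with and without drug, and then in day-1 and older adults. Reporter immunostaining on days 1 and 7 will show whether expression turns on. Whole-head qPCR is no substitute, because untargeted cells can mask the change.

Experience with this approach is limited and drivers differ in temperature sensitivity, so these checks serve as her pilot for repo-Gal4. Even if they pass, she should describe early knockdown as greatly reduced, without claiming to have eliminated it.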